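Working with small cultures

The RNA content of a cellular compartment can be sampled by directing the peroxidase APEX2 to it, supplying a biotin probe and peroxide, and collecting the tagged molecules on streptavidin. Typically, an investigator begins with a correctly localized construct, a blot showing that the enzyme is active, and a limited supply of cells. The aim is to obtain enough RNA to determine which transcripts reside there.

Load the cells with 5 mM biotin-aniline, allowing 30 minutes at 37°C. A 10-second exposure to 1 mM peroxide then suffices before quenching and extraction. The traditional 0.5 mM dose leaves recoverable RNA untagged, while the higher dose improves yield without appreciable probe toxicity or blurring of location. Biotin-phenol is no substitute, since at 5 mM it markedly increases off-target RNA despite producing excellent protein blots. Because this guidance rests on HEK293T cells, test both concentrations by RT-qPCR in each new system, looking for greater target recovery and an undiminished ratio of target to distant-transcript recovery.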